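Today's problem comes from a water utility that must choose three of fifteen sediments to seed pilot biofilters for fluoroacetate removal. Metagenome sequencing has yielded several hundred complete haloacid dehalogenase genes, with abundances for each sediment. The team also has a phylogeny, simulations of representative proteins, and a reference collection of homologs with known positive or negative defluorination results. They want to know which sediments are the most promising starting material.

Score the genes with a classifier trained on full-length sequences of assayed enzymes before you compare any sediments. A sediment's ranking inherits every mistake in its gene calls. Counting tight simulated halide pockets would mislead you, since compactness does not distinguish defluorinators, and counting members of a favored clade would too. Residues outside the active site, notably at the C-terminus, help set specificity.

Begin with a structure-aware alignment of references and sediment proteins. Above all, leave the ends on. Remove invariant columns, one-hot encode what remains, and grow a random forest of 1,000 trees. Choose features per split, node size, and splitting rule by cross-validation, and repeat stratified 80/20 splits.

Next, withhold entire sequence clusters, keeping mutants beside their parents, because near-copies make prediction look easy. Compare with simply using the nearest assayed homolog. Should both perform poorly, assay a diverse selection before ranking anything.

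Otherwise, treat probabilities above about 0.8 as promising and those of 0.5 or less as low priority. A model of the final 41 aligned positions serves only as a cross-check. Shortlist sediments rich in promising genes.

These cutoffs are provisional, so express varied high scorers and several lower ones. Wash the cells twice in HEPES, since phosphate interferes, and incubate with 1 mM fluoroacetate for 24 hours at 37 °C. Combine 200 µL of supernatant with 40 µL of reagent containing 400 µM xylenol orange, 250 µM zirconium, and 7.8 M HCl. Read within 15 minutes against matrix-matched standards. An A480/A540 ratio above 1.8 means over 100 µM fluoride, and below 1.2 is negative. Run chloroacetate in parallel to tell inactive protein from enzymes that only dechlorinate. Verify hits using purified protein and ion chromatography, retrain, and update the shortlist.

Finally, measure defluorination in the shortlisted sediments themselves, because genes show only potential. Any other fluorinated pollutant needs its own assay.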